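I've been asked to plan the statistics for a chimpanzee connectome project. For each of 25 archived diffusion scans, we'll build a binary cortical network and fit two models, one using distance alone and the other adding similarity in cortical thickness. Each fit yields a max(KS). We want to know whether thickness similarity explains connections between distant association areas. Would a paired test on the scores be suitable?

Pairing suits the design, but the outcome variable blends the entire network while the hypothesis singles out a small part. An improvement in a blended measure comes from whatever that measure is most responsive to, and significance can't tell me which part improved.

Thickness varies fairly smoothly across cortex, so adding it might simply tighten local clusters. The score would drop in animal after animal, and I'd announce an explanation for distant connections without having predicted any.

For human networks, max(KS) is known to favour short-range structure: exchanging short edges for equally short ones hurts it more than the equivalent exchange of long edges, despite the greater effect of long edges on hub identity. Triangle closure is the probable reason. To see whether chimpanzee networks share the bias, I'll run length-matched rewiring in ascending, descending and random length order, about 30 times each, recording every KS component and the degree correlation.

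My paired test will use long-edge recovery, with the human cutoff of roughly 90 mm adjusted for brain size. False long edges and degree rank correlation will go beside it. I'll also fit a third model using spatially smoothed random maps in place of thickness. I'll count the hypothesis as supported only if thickness recovers long edges better than both distance alone and those random maps.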